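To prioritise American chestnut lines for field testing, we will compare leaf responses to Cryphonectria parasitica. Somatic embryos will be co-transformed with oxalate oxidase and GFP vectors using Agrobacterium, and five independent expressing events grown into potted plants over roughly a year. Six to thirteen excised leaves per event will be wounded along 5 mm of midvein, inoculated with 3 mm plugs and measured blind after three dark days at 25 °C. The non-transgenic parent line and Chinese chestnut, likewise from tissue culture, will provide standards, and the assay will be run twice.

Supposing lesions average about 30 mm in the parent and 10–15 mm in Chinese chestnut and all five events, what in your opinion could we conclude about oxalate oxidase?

The transgenic plants differ from their parent in more than oxalate oxidase. They also carry GFP, selection and vector sequences, and have undergone Agrobacterium treatment and selection. Without an empty-vector line, these effects do not formally cancel. To explain the result, however, they would have to shorten lesions by half to two-thirds in every event. Insertional disruption and somaclonal changes should vary between independent events, and the parent shares the tissue culture background. GFP and ordinary markers have no evident route to such strong protection, while any transient response to Agrobacterium should have faded over a year. Oxalate oxidase, by contrast, destroys the oxalic acid that the fungus uses to kill host tissue. A GFP-only line would tighten the attribution but is unlikely to overturn it.

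The other question is whether the comparison with Chinese chestnut carries over to trees. The clear separation of the two standards shows that the assay detects a relevant difference. Nevertheless, the species can reach similar lesion lengths by different mechanisms, and three days in an excised leaf does not test lasting expression in bark or containment of a canker. This limits the scope of the conclusion without undermining the leaf result.

The reasonable conclusion is that oxalate oxidase expression very probably reduces leaf lesions by about 50–65%, to roughly the Chinese chestnut level in this assay. All five events merit stem inoculation and field testing, where durable resistance can be established. Small differences within the 10–15 mm range would not justify ranking them.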